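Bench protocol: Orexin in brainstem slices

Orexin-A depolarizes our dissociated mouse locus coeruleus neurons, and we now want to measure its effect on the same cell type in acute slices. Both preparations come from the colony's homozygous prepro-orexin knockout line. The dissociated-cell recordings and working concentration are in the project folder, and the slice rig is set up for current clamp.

1. Apply the working concentration directly to the slices. Suppressing production first is useful when tissue makes enough of a modulator to saturate its own response. These knockouts make no orexin, so there is nothing to suppress.

2. Measure the potential between spikes at the times used for dissociated cells, and subtract the starting value. Include vehicle applications to account for drift.

3. Compare the preparations as usual. If slices respond less, examine peptide penetration, circuit input and dissociation effects, because native orexin cannot be occupying the receptors.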